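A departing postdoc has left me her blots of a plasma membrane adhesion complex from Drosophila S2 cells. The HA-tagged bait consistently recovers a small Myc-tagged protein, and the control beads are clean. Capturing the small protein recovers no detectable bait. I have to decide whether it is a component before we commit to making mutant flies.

I should run native gels and accept this protein if it repeatedly migrates with the bait. Its specific one-way recovery then suffices, because real components can fail the reverse pull-down. Untagged S2 membranes must run alongside, as anti-HA background can mimic a large complex. Should the protein's band be absent, I'll step the detergent down before moving its tag, dropping it or settling for "associated", since solubilization can remove one component and spare the rest. Experience elsewhere is inconsistent, so a known component will test whether this works here.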